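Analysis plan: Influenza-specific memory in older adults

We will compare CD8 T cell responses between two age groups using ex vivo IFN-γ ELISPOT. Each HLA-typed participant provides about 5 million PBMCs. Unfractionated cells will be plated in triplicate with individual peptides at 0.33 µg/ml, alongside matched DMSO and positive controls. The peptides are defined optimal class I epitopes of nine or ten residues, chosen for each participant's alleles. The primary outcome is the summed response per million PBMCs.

Counts will be analysed conventionally at the single planned concentration. A dose this low can hide CD8 responses when the peptides are about 18 residues long, and screens of both subsets then need separate fractions, with roughly tenfold more peptide for CD8 than for CD4. Our peptides are already optimal class I epitopes, which generally remain active at low doses, and no CD4 outcome is sought. We will therefore subtract each participant's mean DMSO count, scale to one million PBMCs, sum across epitopes and compare the groups, without bead separation or dose adjustment.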